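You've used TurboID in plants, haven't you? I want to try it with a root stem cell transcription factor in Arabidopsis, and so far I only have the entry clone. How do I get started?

I haven't done bench work myself, but TurboID is well established in Arabidopsis. Start by building a native promoter fusion and its control together.

1. Check your entry clone, since a C-terminal fusion requires no stop codon. Use MultiSite Gateway to combine promoter, coding sequence and TurboID with a fluorescent tag. Mair and colleagues (2019, eLife) describe suitable vectors, available through Addgene, and their use with the transcription factor FAMA.

2. Make nuclear TurboID with the same promoter and fluorescent tag. This control separates your factor's neighbours from general nuclear labelling.

3. Test both constructs in Nicotiana benthamiana for localisation and biotinylation, using a constitutive version if your promoter is inactive in leaves.

4. Transform your mutant, if available, because rescue shows that the fusion works. Keep two or three lines with the right root pattern and controls with similar expression. If rescue fails, move the tag to the other end.

5. Submerge five- to seven-day-old seedlings in 50 µM biotin at room temperature for 0, 30, 60 and 180 minutes. Choose the shortest time giving clear labelling on a streptavidin blot. Block with BSA, as milk contains biotin.

6. Scale up on nylon mesh over vertical plates so that roots are easy to cut. Rinse in ice-cold water and freeze at least three replicates each of bait, nuclear control and wild type. One to three grams of roots each is a reasonable starting point.

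7. Remove free biotin from the extract with PD-10 columns before adding streptavidin beads, because it competes for binding. Agree on washes and on-bead digestion with your MS facility.

Your main limitation will be how few cells express the bait, so run a pilot and check that the factor itself is strongly enriched. If signal is poor, harvest root tips, label longer or try a broader, inducible meristem promoter. Allow roughly nine months to reach MS samples, and bulk seed generously.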